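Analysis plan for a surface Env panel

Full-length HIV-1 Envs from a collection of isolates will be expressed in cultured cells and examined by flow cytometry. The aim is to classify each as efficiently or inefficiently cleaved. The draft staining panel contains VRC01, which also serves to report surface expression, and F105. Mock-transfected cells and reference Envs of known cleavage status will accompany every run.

Both proposed antibodies target the CD4 binding site. If a glycan shields that site, a plentiful, cleaved Env can appear both scarce and poorly processed. Sensitivity to VRC01 neutralization does not rule this out.

Expression will therefore be read with 2G12 and PGT121, using both in case one epitope is missing. PGT151, PGT145, F105, b6 and 39F will be titrated, and each mock-subtracted signal will be divided separately by the mock-subtracted expression signal. Cleaved and uncleaved references, normalized to the same marker, will define the thresholds.

High PGT151 with low binding of the non-neutralizing F105, b6 and 39F qualifies an Env, however faint VRC01 is. PGT145 adds support but is not required. High non-neutralizing binding disqualifies it. An expressed Env low for both remains unresolved.

Qualified and unresolved Envs will be compared with matched cleavage-defective mutants, which should gain non-neutralizing binding at unchanged expression. Because few isolates underpin these rules, final calls require predominantly gp120 in plasma membrane material precipitated with a cleavage-independent antibody and blotted beside an uncleaved control.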